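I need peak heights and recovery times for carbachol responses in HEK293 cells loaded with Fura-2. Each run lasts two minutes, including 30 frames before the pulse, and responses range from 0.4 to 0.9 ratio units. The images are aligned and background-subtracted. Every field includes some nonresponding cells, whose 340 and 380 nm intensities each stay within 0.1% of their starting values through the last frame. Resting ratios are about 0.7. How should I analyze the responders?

Fura-2 ratios come from dividing fluorescence excited at 340 nm by that excited at 380 nm. They need drift correction when those signals fade unequally enough to matter. Your nonresponding cells hold both signals steady throughout, limiting drift to roughly 0.001 ratio units, which is negligible beside 0.4.

Go ahead and subtract each cell's mean pre-stimulus ratio. Read the peak A at time tp, fit the decline with A·exp[−(t − tp)/τ], and check the residuals. Report A as the peak height and τ as the recovery time.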